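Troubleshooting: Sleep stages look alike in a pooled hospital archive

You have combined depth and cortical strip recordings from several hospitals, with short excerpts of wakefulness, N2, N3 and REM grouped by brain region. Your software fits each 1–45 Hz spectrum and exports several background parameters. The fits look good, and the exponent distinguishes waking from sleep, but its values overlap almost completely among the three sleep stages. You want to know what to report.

Check whether the software fits log10 P(f) = b − log10(k + f^χ). If so, similar exponents in N2, N3 and REM are expected. The stage effect lies in knee frequency, k^(1/χ), which should be your primary outcome. Straight lines are steepest in N3 across the band and often in REM at 30–45 Hz, but they depend partly on the bend's location, and χ reproduces neither order.

1. Plot each stage on log-log axes and confirm that the spectrum bends. Welch windows of 15 seconds work well.
2. Fit once with k free and once with k = 0, allowing at most eight peaks of width 1–12 Hz.
3. Within each stage, calculate BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, MSE is mean squared error, and p is three per peak plus three with a knee or two without. The knee model should score a few points lower. R² is unhelpful because false peaks absorb curvature.
4. Calculate knee frequencies, flag any outside 1–45 Hz, and compare stages. Expect wakefulness highest and N3 well below N2 and REM. Any excess of REM over N2 is less certain.
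5. Judge statistical power on the knee, converting Cliff's δ with d = √2·Φ⁻¹((δ+1)/2) under normality and equal variances. Regional N3 contrasts may approach d = 2, but assume less for patient-level tests.
6. Test χ against an equivalence margin justified independently of your results, ideally in data you have not yet examined. Evidence for its stability is exploratory, and overlap does not prove equality.
7. Fit a line from 1 Hz to the knee, since the assumed plateau can itself tilt with stage.
8. Report the knee with both exponents. Describe a steeper line with a lower knee and level χ as a knee shift, without inferring altered excitation-inhibition balance.

Do not extend these expectations to scalp channels, where χ varies more and a straight line can fit N2 and N3 better.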